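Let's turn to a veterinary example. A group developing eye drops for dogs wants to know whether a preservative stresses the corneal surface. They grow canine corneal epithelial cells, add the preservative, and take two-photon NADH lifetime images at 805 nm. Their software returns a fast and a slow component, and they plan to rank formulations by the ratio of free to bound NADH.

Those curves arise by timing blue photons after each laser pulse, whichever molecule emitted them. Corneal epithelium is rich in keratin, which also emits blue, overlaps mitochondria, and decays in about 1.5 nanoseconds. A beautiful two-component fit can count it as bound NADH, particularly from 780 nanometers upward. So excite at 720 to 750. Then, since the evidence comes largely from solutions and skin cells, check for yourself. Sweep 725 to 810 beside keratin-free cells, watching for an epithelial rise toward 1.5 nanoseconds. Blot for keratin, and try silencing it, before ranking anything.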